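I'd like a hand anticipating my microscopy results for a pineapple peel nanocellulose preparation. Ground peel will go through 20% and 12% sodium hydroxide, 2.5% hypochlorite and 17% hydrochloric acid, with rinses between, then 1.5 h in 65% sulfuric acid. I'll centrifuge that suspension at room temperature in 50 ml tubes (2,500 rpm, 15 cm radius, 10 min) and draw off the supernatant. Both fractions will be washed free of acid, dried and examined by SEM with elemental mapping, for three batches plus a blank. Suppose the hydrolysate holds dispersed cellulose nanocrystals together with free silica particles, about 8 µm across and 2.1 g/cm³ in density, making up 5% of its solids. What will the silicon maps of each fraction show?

If your maps ended up misleading you despite a clean blank, the first step I would suspect is the spin, because a blank contains no particles to reveal incomplete settling. The speed sounds gentle, and 65% sulfuric acid is both dense and viscous, so it is worth calculating.

At 15 cm, 2,500 rpm gives about 1,050 g. Taking the acid as roughly 1.55 g/cm³ and 8 mPa·s, Stokes' law gives about 2.5 mm/s for your 8 µm silica. That crosses a 10 cm column in around 40 seconds, or about a minute allowing for the smaller radius near the top. The suspension would need to be roughly ten times more viscous before ten minutes became marginal. A concentrated cellulose gel could do that, but a pourable dispersion is unlikely to. The nanocrystals themselves are tiny and almost the same density as the acid, so they should stay suspended.

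The earlier alkali washes could dissolve plant silica, but you have specified that these particles are present in the hydrolysate, so that cannot change this prediction. The remaining practical trap is the mount, since glass or a silicon wafer would put silicon beneath both samples. Your blank should expose that, and carbon tape on an aluminium stub avoids it.

Expect the pellet to show strong, discrete silicon spots about 8 µm across, coinciding with oxygen and with particles in the SEM image. It should hold nearly all the silica and be much richer than the starting 5%, although some cellulose will come along in trapped liquid or as coarse residue. The supernatant should dry to a carbon- and oxygen-rich film or aggregates, with silicon at or near background and perhaps a little sulfur from sulfate esters. An occasional silicon spot there would most likely come from disturbing the pellet, so leave a little liquid above it.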